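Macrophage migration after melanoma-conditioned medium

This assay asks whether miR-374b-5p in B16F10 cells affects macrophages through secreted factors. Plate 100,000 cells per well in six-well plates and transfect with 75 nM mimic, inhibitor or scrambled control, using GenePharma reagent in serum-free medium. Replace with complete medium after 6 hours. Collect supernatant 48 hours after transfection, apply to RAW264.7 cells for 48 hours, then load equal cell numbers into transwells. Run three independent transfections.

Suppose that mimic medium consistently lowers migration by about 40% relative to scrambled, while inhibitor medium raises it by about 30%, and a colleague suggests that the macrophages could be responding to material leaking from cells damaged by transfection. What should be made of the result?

Let's draw three bars: mimic at 60, scrambled at 100 and inhibitor at 130. Damaged cells do release ATP, HMGB1 and other things macrophages respond to, so we should ask what damage would have to look like to produce them.

All three cultures receive the same reagent, oligonucleotide dose and serum-free interval, so general transfection injury is already in the scrambled baseline. The six-hour medium change also discards the earliest leakage. To explain both shifts, we would need substantial differences in later death, with scrambled falling between mimic and inhibitor. That could happen if the miRNA strongly controls survival, but nothing here suggests it. Viable cell counts and supernatant LDH at collection would readily show a difference that large.

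Could leftover oligonucleotide act directly on the macrophages? If roughly 1 to 2% of the liquid survives the medium change, we carry over about 1 nM, plus whatever the cells release. It then spends up to 42 hours in warm serum and reaches hard-to-transfect cells without fresh reagent. That is an unlikely source of effects this size, particularly for the inhibitor, which must tie up much of the endogenous miRNA.

We should therefore take the result as good evidence that miR-374b-5p in B16F10 cells changes their conditioned medium in a way that reduces macrophage migration, most likely through secreted factors. The opposite effects around a matched control argue against transfection damage, although they don't yet tell us which factor is responsible.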